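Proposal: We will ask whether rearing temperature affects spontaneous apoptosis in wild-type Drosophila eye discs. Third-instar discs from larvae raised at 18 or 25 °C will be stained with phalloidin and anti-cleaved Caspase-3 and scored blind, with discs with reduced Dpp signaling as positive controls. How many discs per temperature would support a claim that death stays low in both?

Review: Your claim rests on low readings from an assay validated only on a strong stimulus. Such an assay may miss ordinary events, and replication just repeats the omission. Caspase-3 can label the Dpp control well while leaving normal discs nearly blank, so you could undercount death at both temperatures and lose a real difference.

Set the sample size after a pilot. Stain sibling discs with anti-cleaved Dcp-1 at 1:200, separately from Caspase-3 because both antibodies are rabbit. Dcp-1 can reveal dying progenitors just anterior to the furrow that Caspase-3 misses, though some labs see almost nothing with it, for unknown reasons. If signal appears, measure the labeled fraction of the anterior eye field at fixed settings, and plan replicates from its variation. If both stains are nearly blank, claim only that little apoptosis was detected with either marker.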